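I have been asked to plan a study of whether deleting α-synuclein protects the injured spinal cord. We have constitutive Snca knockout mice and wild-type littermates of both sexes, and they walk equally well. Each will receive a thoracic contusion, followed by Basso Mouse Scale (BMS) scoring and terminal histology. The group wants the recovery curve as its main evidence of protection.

That curve could mislead me. Knockouts can finish about two points lower despite sparing more axons, probably because injury exposes a compensated weakness in dopamine drive. Shams would miss this, and activity can look normal.

My instinct is to avoid dopaminergic drugs, but I need a direct agonist to bypass release. On days 7 and 14, I will score both genotypes, inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, and have the same blinded raters rescore 15 minutes later. I will compare post-minus-pre changes between genotypes and note who reaches plantar stepping (BMS of at least 4). Ten minutes of movement timing, with and without drug, will check for stimulation.

A transient gain confined to knockouts, without extra activity, would suggest surviving circuits that lack drive. Equal gains would suggest nonspecific facilitation, and no gain would settle nothing. The evidence is thin, so I will include randomized vehicle groups.

Only drug-free scores will enter my curve. I will judge protection from axon and neuron counts, analysed by sex.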